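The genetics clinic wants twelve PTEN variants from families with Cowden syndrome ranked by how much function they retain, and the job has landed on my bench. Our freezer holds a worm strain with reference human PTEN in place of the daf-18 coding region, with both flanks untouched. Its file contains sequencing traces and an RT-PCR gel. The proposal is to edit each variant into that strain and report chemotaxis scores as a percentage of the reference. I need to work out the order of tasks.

I should first build a parent strain with the daf-18 promoter, GFP::T2A, PTEN and unc-54 3′ UTR, leaving the selection cassette downstream. That combination rescues at single copy, though which part matters is unresolved. The freezer strain keeps the native 3′ UTR, and such a knock-in can behave as a null despite correct DNA and RNA. Harmless and damaging variants would then score alike, making my ranking meaningless. I'll start the twelve edits only once the new reference beats a matched null by comfortably more than plate variation in same-day assays.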